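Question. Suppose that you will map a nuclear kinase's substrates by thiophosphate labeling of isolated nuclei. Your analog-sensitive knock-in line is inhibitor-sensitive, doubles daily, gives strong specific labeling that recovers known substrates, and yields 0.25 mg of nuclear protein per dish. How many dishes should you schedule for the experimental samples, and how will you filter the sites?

Model answer. The design relies on an enzyme at its natural abundance to generate detectable product. That can fail even when inhibition works well, probably because there is too little enzyme or too few unoccupied sites. With CDK12, a knock-in can miss its best-known substrate, and the schedule must then allow for expressing extra analog-sensitive kinase and verifying partner binding.

That detour is needed only when endogenous labeling is inadequate. This line labels strongly and recovers known substrates, so it already does what extra kinase would be added to achieve.

Schedule at least eight dishes, giving two replicates of about 1 mg each, plus cultures for the usual negative controls. Keep sites found in every experimental replicate and in no control, and use the knock-in as it stands, without overexpression.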